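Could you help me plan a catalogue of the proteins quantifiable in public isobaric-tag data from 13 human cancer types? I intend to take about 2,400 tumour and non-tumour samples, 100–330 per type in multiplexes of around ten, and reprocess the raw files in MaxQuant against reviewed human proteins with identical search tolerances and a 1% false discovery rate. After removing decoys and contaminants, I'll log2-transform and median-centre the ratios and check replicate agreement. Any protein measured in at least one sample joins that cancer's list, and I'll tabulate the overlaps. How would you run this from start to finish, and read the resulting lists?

With isobaric tags, the channels in a multiplex share their identifications, so one sample's measurement usually means detection in the whole set. Your real sampling depth is therefore roughly 10–33 multiplexes per cancer, and the larger cohorts will collect more rarely detected proteins. That would matter if you were claiming cancer-specific expression, but it doesn't undermine a catalogue of what these data can quantify.

Start by mapping every raw file to its study, multiplex, fraction and channel assignments. Fix the MaxQuant version and protein database, then set each study's label chemistry, MS2 or MS3 reporter mode and available impurity corrections. Apply the 1% false discovery rate at both peptide-spectrum match and protein levels, ideally in a joint analysis so that protein groups are consistent and false identifications don't accumulate across searches.

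Remove decoys, contaminants and entries identified only by site, and treat zero intensities as missing. Calculate ratios to each study's reference channel, log2-transform, median-centre and check replicates. Build the lists without imputation, recording peptide and multiplex counts for each protein, then show the overlaps in an UpSet plot alongside cohort sizes.

Expect very roughly 8,000–12,000 proteins per deeply fractionated cohort, with a large shared core. Each list contains the proteins quantifiable in that cancer's dataset, including its non-tumour samples. The core is what can be measured across all 13, while proteins on just one list reflect both tissue biology and sampling depth.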